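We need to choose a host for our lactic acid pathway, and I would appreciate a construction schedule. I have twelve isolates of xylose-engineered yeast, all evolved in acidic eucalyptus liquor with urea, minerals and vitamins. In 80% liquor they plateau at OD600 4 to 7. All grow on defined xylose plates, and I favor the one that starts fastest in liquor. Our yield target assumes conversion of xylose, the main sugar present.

Those low plateaus stand out in a liquor so rich in xylose. Your isolates may be stopping before they reach it, since hexoses and acetate go first. Evolution on lean nutrients can favor exactly such quick, tolerant starters, and growth on clean plates does not show what they consume in liquor.

Before building anything, assay their spent medium. An isolate that empties it of xylose can go forward. If none does, schedule another round of evolution. Give roughly four of six lines 10 g/L yeast extract so they grow densely into the xylose phase, and keep two on minerals. Restart at OD600 0.1 or less so crowding cannot substitute for adaptation, confirm xylose depletion at transfer, and step toward 90% liquor. Nutrition is not a proven cause, so keep aeration equal and compare the regimes.

Choose your host in concentrated liquor with the cheap supplements, by xylose remaining and biomass before lag. Only some enriched descendants will succeed there. Then insert the pathway and retest tolerance, because the lag may lengthen.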